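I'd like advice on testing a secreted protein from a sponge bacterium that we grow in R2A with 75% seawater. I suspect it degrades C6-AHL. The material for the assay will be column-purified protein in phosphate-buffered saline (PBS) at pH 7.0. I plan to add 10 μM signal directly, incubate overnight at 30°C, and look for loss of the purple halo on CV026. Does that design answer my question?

Yes, add the signal directly. Seawater R2A causes trouble when AHL is incubated in the medium itself, which can leave CV026 without a halo even in the absence of cells. Your protein will be purified and in neutral PBS, so the growth medium reaches neither the reaction nor the biosensor.

Set up replicate tubes of protein with 10 μM C6-AHL. Prepare matching tubes with the same buffer and signal but no protein. A heat-denatured portion of the preparation makes a useful additional comparison. Incubate everything together overnight at 30°C, then load equal volumes into wells on CV026 agar.

Look at the protein-free samples first, as you would in any halo assay. They should be strongly purple. If they are not, examine the AHL stock, the PBS and the reporter culture, and repeat.

With strong control halos, a reduced or missing halo from the untreated protein points to activity in your preparation. Run the experiment as you designed it, and take any positive on to chemical confirmation of AHL breakdown.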